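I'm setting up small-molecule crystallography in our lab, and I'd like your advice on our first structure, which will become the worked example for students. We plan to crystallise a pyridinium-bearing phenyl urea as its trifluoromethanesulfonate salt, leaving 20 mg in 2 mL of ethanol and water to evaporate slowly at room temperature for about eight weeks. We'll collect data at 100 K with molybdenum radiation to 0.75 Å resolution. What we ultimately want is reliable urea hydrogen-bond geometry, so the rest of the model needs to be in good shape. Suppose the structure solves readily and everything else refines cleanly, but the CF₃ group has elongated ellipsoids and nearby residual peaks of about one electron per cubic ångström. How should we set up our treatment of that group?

My first thought is two CF₃ orientations sharing one carbon. What does that take for granted? It suits a CF₃ attached to a rigid framework, where the carbon stays put and only the fluorines turn. Triflate is a separate ion, so it can also tilt, shift or flip end for end. That matters because its oxygens are likely acceptors for your urea N–H groups.

Could the whole anion be disordered? A substantial shift or flip should disturb the sulfur and oxygens, and yours refine cleanly. I would therefore leave them unsplit. A slight tilt about a hydrogen-bonded sulfonate remains possible, since it would move the CF₃ end most.

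How would I tell tilt from rotation? Rotation stretches the fluorines around the C–S axis, leaves the carbon compact and puts peaks on the circle through the fluorines. Tilt displaces carbon and fluorines towards the same side. Forcing a shared carbon could hide that while still lowering R.

Could it be ordinary motion or bad data? Distinct peaks at 100 K and 0.75 Å favour alternative sites, while absorption or twinning would hardly single out one group. Could eight weeks in wet ethanol have altered the anion? No, triflate is very resistant to hydrolysis.

So what would I set up? I would model two CF₃ components on one sulfonate, initially splitting the carbon too. In SHELXL, use PART 1 and PART 2 with occupancies 21 and −21, seeding the minor fluorines from the difference peaks. Apply SADI separately to the S–C, C–F, F···F and S···F distances, with RIGU and moderate SIMU. If the carbons converge within uncertainty, merge them, which gives the ordinary rotational model.

I am fairly confident this will remove most of the residual density and barely change the urea geometry, though less sure that the carbon will need two sites. My one precaution is to compare the N···O distances and sulfonate difference map before and after. Shifts beyond their uncertainties, or new peaks near sulfur or oxygen, would justify testing two complete anions before students inherit the model.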